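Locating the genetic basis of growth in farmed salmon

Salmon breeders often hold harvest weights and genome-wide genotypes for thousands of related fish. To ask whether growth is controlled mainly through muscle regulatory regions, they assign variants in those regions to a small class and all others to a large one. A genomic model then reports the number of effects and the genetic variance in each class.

These totals cannot be read directly as the locations of causes. BayesRC and similar models struggle to place small effects, and linkage disequilibrium lets variants in the large class stand in for regulatory ones. Such leakage is sometimes minor. At its worst, most fitted effects and up to about a third of the variance can fall outside a perfect annotation. These magnitudes rest on limited simulations and cannot serve as correction factors.

Instead, build a reference for the population at hand. Choose causal variants within the regulatory class, assign effects, and sum genotype times effect for each fish. Add noise with variance Vg(1 − h²)/h², where Vg is the variance of those sums and h² is the trait's heritability. Refit with unchanged classes, replicate, and repeat with progressively more causes outside.

Report every setting that reproduces the observed counts by class and effect size. Discount outside counts or variance only where the reference shows substantial leakage. When a purely regulatory setting fits, the counts leave the existence of an outside contribution unresolved.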